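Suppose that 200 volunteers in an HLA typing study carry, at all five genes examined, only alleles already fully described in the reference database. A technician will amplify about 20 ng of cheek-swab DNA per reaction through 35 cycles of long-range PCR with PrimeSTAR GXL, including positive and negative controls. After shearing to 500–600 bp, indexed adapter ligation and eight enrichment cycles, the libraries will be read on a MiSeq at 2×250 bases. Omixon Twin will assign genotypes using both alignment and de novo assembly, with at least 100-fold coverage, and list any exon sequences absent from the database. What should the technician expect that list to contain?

This method copies each HLA gene from many starting molecules, reads overlapping fragments, and builds a consensus for each allele. A sequence is listed as new only when that consensus differs from the database. At a heterozygous locus, a real variant is supported by roughly half of the reads and essentially all of those from its own allele.

Could copying or reading errors reach that level? Twenty nanograms of human DNA contains about 3,000 copies of each allele. Even if only a tenth were intact enough for long-range PCR, an error in the first cycle would be carried by well under 1% of that allele's products. PrimeSTAR GXL is a proofreading enzyme, and although 35 cycles will leave errors in many individual molecules, they will be scattered across different positions. The eight enrichment cycles also start from many molecules. MiSeq errors, typically below 1% per base after quality filtering, are similarly outvoted at 100-fold coverage.

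PCR chimeras and misassembly could join known sequences in a new combination, but chimeras are normally a minority with varied breakpoints. Paired reads from 500–600 bp fragments link variants across the short, highly polymorphic exons, and alignment provides a check on the assembly, since every true allele here has a complete reference. Difficulty phasing distant variants generally produces an ambiguous choice between known alleles, without creating a new exon sequence. Slippage in long repeats mainly affects introns, which this list does not cover.

The technician should therefore expect the list to be empty, or very nearly so. The roughly 2,000 allele assignments should match known exon sequences, with perhaps a few ambiguous calls or poor swabs needing a repeat. Any isolated entry would probably come with poor quality metrics and disappear on fresh amplification.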